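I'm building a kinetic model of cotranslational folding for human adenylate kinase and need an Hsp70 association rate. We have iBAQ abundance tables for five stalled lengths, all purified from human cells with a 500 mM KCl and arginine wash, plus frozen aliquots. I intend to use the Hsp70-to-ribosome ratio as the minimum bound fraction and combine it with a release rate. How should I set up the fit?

First establish whether that ratio belongs in the model. Your wash can remove the 40S and uncover ribosomal segments that Hsp70 appears to bind. Your supposed minimum could then consist entirely of ribosome binding.

1. Express each iBAQ relative to the large-subunit average. The chain should be near one. Low small-subunit values alongside eIF6 point to free 60S.
2. Plot Hsp70 and eIF6 across the five lengths. Flat profiles suggest a shared site.
3. Exchange aliquots into arginine-free HEPES with 100 mM KCl and magnesium. Crosslink with 1 mM DSBU for one hour at 25 °C, and search the spectra against the chain, ribosomal proteins and co-purifying factors. This is the most informative step.
4. Confirm that the chain is detectable through links to tunnel-exit proteins such as uL29.

If occupancy varies and Hsp70 links to the chain, a two-state model gives an apparent association rate of k_off × f/(1 − f), where f is the chain-bound fraction. If occupancy is constant and contacts are solely ribosomal, leave the parameter unfitted. Missing links cannot exclude cellular binding, so obtain f from gentler purification.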